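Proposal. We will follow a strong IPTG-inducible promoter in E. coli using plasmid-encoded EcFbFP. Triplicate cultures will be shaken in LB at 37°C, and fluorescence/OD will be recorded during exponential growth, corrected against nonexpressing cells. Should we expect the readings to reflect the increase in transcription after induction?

Review. You are inferring production from an accumulated product, which fails when disposal shifts enough to mask supply. A drug that accelerates cellular recycling, for example, can deplete the very marker expected to rise, because recycling consumes it. EcFbFP has a related weakness: when strongly expressed in minimal medium, especially with glycerol, its fluorescence/OD falls under a steady promoter, partly from degradation and possibly from lack of flavin.

Your cultures, however, will be in LB. That is a rich medium, and in rich medium EcFbFP has tracked mRNA well. Expect corrected fluorescence/OD to rise after induction, with the ordinary lag for protein to accumulate. Keep the reporter and run the experiment as written.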